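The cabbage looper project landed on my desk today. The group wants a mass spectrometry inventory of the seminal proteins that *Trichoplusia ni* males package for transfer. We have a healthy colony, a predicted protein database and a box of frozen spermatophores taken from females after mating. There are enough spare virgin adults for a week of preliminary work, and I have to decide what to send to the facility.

First I must test whether a looper male keeps making his spermatophore once his partner is taken away. A *Spodoptera exigua* male separated five minutes into copulation completes it outside the female, but I cannot assume that of another species. It is worth trying because our frozen specimens may carry female proteins that washing will miss.

I will pair a few virgins in the dark phase, gently uncouple them at five minutes and watch each male in a clean vial. I will note when growth ends, then compare bulb, neck and contents with a freshly dissected natural specimen.

If they are complete, I will collect that way, snap-freeze promptly and extract with protease inhibitors. In *S. exigua*, at least one protein gets cut even in external spermatophores, which implicates male enzymes, so my search will allow semi-tryptic peptides. Natural spermatophores and virgin tracts from each sex will help reveal missing proteins or female traces.

If the males stop, I will dissect females immediately after mating and label proteins found in both sexes as uncertain in origin.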